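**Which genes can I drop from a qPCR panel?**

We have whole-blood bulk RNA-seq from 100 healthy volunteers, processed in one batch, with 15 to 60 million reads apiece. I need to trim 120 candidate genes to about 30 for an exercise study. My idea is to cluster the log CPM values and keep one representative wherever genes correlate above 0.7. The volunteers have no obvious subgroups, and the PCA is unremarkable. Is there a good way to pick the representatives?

**Best answer**

Make sure the clusters are real before choosing from them. CPM divides all genes by the same total, yet plenty of genes rise faster or slower than that total. Two that deviate in the same direction can look interchangeable, so you discard one you needed. Two that deviate oppositely can look independent, so you pay for a redundant assay. One batch and a quiet PCA guarantee nothing here.

Let L be the log sum of filtered raw counts. Spearman-correlate every normalized gene with L, across the whole transcriptome. With 100 people, chance should put about 5% beyond ±0.2, counting both tails. For candidates A and B, also compare their correlation with the partial correlation:

(rAB − rAL·rBL)/√[(1−rAL²)(1−rBL²)]

If the dependence is negligible, carry on. Otherwise, since you lack groups for building pseudo-replicates, fit log expression = a + bL separately for each gene and cluster the residuals. Then keep each cluster's most central gene.

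Regression can remove real biology associated with L, and single-batch errors may be modest, so confirm the important redundancies by qPCR. Examine blood cell composition separately.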